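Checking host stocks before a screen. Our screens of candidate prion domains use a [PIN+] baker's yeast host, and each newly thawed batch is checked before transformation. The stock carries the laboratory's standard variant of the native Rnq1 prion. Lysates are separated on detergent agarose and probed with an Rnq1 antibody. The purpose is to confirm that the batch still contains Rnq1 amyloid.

Uncharacterized domains can form amyloid that outlasts boiling or migrates only afterward, and they need both heated and unheated lanes scored. This check detects our standard Rnq1 prion, which enters gels unheated and dissolves when boiled. Use the ordinary reading.

1. Clarify lysates for 10 minutes at 1,600 g, so that polymers stay in the supernatant.
2. Incubate for 7 minutes at room temperature in Tris-acetate-EDTA with glycerol, 1% SDS and 50 mM DTT. This disperses weaker complexes while sparing the prion.
3. Include verified [PIN+] and [pin-] lysates to mark the polymer and monomer positions. Boil a second portion of the positive control for 7 minutes to confirm its normal collapse.
4. Separate on 1.8% agarose with 0.1% SDS, whose large pores admit polymers, then blot the whole gel.
5. Pass batches with an unheated smear, since that is how this prion runs. Replace those showing only monomer, because some candidates need a resident prion to nucleate.
6. Repeat blank lanes after checking extraction and transfer, as absent signal says nothing about prion status.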